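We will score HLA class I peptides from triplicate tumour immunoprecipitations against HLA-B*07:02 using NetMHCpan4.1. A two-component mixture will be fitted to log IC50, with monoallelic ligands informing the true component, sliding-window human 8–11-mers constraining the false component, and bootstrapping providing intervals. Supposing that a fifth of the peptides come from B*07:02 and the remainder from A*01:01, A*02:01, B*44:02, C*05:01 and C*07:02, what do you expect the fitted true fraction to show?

The fitted fraction depends on whether peptides from the other five alleles score like random human peptides against B*07:02. They are selected ligands, often with hydrophobic C-termini, so they could score somewhat better than the computed null. To inflate the estimate from 0.20 to 0.30, however, about one in eight would have to be assigned to the binder component.

That is unlikely with this genotype. B*07:02 strongly prefers proline at position 2, whereas A*01:01 favours threonine or serine there, A*02:01 leucine or methionine, and B*44:02 glutamate. C*05:01 and C*07:02 also have distinct motifs and usually contribute fewer peptides. Most should therefore score in the many-micromolar range, far from typical B*07:02 ligands at tens to hundreds of nanomolar. Even if roughly 2% crossed over, they would add only 0.016. Poorly predicted genuine ligands would cause a similarly small loss in the other direction.

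The fitted true fraction should be close to 0.20, probably within a few percentage points, with a small strong-binding peak beside a dominant weak-binding one. It represents the B*07:02 share of the identified peptides. The remaining 0.80 is false only with respect to that allele and consists of genuine ligands of the others.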